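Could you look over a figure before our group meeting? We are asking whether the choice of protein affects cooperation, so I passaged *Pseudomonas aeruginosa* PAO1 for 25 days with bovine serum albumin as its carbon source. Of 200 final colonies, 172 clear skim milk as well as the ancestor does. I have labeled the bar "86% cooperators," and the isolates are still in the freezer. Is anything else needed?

Halos arise mainly from the endoprotease LasB, so they miss rpoS mutants, which clear milk but exploit their neighbors' secreted aminopeptidase. On casein, these can reach a quarter of a population.

Patch every isolate, with wild-type and rpoS controls, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the sole nitrogen source. Absent or marginal growth after 24 hours at 37°C flags a suspect. The evidence is limited and comes from casein, so check representatives, including apparent cooperators, on albumin. Cheaters grow poorly alone but outgrow a cooperator when mixed at 1:99.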